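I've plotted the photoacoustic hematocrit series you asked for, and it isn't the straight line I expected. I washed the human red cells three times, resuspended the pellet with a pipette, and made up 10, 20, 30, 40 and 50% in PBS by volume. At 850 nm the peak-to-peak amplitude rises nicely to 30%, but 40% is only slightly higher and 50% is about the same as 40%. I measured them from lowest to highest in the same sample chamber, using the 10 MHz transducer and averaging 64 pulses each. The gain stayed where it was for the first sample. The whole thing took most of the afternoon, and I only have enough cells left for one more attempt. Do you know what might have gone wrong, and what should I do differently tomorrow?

My first suspect is that the amplifier or digitizer saturated, because the gain was set on your weakest sample. Check today's raw waveforms for flattened peaks or values near the range limit, although averaging and amplifier compression can hide this.

Before using any cells, get an equally large signal from ink or pencil lead and halve the light with a filter. If the signal falls by less than half, the electronics are saturating. Otherwise, the bend may be real, since concentrated blood confines light nearer the surface and amplitude grows more slowly. Settling or drift over the afternoon could also contribute, because you measured in concentration order.

Here is what I'd do tomorrow:

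- Set the gain on the 50% sample, with peaks at about half of full scale, repeat the filter test and then leave it fixed.
- Measure in shuffled order, recording pulse energy and repeating the first sample at the end to reveal drift.
- Invert gently just before loading and measure promptly, rinsing between samples.
- Measure each actual hematocrit if you can, since pellets contain trapped PBS and pipette poorly. A wide-bore tip helps.
- Recover each sample so you can repeat it.

If the bend survives all that, keep it as your calibration curve. For a straighter response, try a thinner chamber or 750 nm, where oxygenated cells absorb less.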